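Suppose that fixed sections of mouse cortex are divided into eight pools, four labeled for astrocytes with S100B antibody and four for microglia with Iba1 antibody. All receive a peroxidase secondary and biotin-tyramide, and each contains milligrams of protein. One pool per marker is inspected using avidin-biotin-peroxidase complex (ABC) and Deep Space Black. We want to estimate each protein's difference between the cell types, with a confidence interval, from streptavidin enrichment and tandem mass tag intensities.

Each intensity arises from a chain of events. Peroxidase attaches biotin covalently to nearby proteins, lysis extracts them, beads capture them, and their peptides yield reporter ions. These efficiencies multiply, so a protein's log intensity can be written as

y = μ + δs + ε,

where μ is its group mean, s is 1 for stained pools and 0 otherwise, δ is the staining effect, and ε is noise with standard deviation σ.

Discarding stained pools presumes that δ is large. Yet avidin binds noncovalently and probably denatures in hot detergent, and after such lysis δ is generally small. Discarding has a definite price, however. The 95% interval for a group difference has half-width tσ√(2/n), with σ estimated from replicates. For n = 4, t is 2.45, giving 1.73σ. For n = 3, t is 2.78, giving 2.27σ, about 30% wider.

We should therefore keep those pools and make δ small, balanced and observable.

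1. Biotinylate uniformly, titrating for contrast from about 3 µM, and include a control lacking primary antibody.
2. Quench for an hour in 3% hydrogen peroxide and wash.
3. Apply ABC for 30 minutes to one pool per group, wash, develop and image recoverably. A shared δ then cancels between groups.
4. To keep δ small, sonicate every pool separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, and heat at 99 °C for an hour.
5. Clarify, equalize input, reduce, alkylate, dilute to 2% SDS, capture on streptavidin, wash and digest on the beads.
6. Assign separate randomized channels and record s.
7. Check that principal components and a clustered heatmap group pools by marker, and compare unnormalized totals. Within groups, stained-minus-unstained differences estimate δ, while unstained pairs show noise alone. Fit δ or exclude stained pools only if the former consistently exceed the latter.

Evidence for a small δ is modest, and does not extend to every protein, other chromogens, permanent mounting, gentler lysis or tiny inputs. With one mouse, σ describes only technical variation.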